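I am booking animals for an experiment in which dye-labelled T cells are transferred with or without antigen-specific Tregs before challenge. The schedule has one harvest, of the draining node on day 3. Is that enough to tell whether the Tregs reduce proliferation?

That quick result could label working Tregs as stimulatory. They appear to keep divided responders in the node while control responders leave, which can raise both local numbers and dye dilution.

Book at least three to five mice per group for each of days 3, 4 and 5. Measure absolute responder numbers and dye profiles in the draining node, spleen and challenged tissue, and interpret them jointly. Extra divided cells only in the node suggest retention. Fewer, less-divided cells across sites, without increased death, support suppression. The evidence is narrow, so verify the timing with a responder-only pilot.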